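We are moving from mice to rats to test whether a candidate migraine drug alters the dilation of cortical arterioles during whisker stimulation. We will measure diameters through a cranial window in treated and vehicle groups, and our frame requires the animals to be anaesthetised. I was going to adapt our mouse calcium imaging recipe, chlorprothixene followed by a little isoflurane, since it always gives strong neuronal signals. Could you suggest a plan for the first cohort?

Leave out the chlorprothixene. In mouse auditory cortex it can nearly abolish arteriole dilation while wide-field calcium responses look fine, and the effect may persist when isoflurane is added. If your vehicle animals hardly dilate, a real effect of the candidate could disappear.

The evidence is narrow, results differ between labs, and rat whisker cortex may behave differently, so begin with a pilot in vehicle animals.

Induce briefly, then try about 1% isoflurane alone, confirming with your veterinarian that the depth is adequate for rats. In mice, this level gives later but preserved or larger dilation. Above roughly 1.5%, responses reportedly shrink, probably because the vessels are already wide.

Wait for resting diameter to settle, and check that evoked dilation clearly exceeds fluctuations in unstimulated trials. Use those traces to set the peak window and trial spacing.

Then give both groups identical anaesthesia and match vessels by size and depth. From trial averages, calculate 100 × (peak diameter − baseline diameter) / baseline diameter, and report baseline diameter and response timing alongside it.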